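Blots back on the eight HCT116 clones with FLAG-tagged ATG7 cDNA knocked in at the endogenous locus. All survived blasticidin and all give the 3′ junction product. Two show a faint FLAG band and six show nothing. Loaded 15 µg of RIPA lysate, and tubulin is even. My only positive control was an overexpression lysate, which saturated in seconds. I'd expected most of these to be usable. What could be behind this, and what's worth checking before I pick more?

My best bet is that the blot is under-detecting. A single FLAG at endogenous levels is often marginal in 15 µg, and a control that saturates in seconds says little about sensitivity. Rerun 40 to 50 µg with fresh antibody overnight and a high-sensitivity substrate, including parental cells and your control diluted 1:100 and 1:1,000, well away from the clones. Blot a duplicate for ATG7, at about 75 to 80 kDa. If FLAG stays marginal, immunoprecipitate from 0.5 to 1 mg. The faint bands only count if parental cells lack them.

Next likeliest is that some inserts are wrong at the 5′ end. A 3′ junction can come from partial or end-joined integration, and blasticidin resistance says nothing about ATG7 expression if it has its own promoter. Run the 5′ junction on all eight with one primer outside the homology arm, then amplify and sequence the whole insert, checking the start codon, tag and frame. Add PCRs for plasmid backbone and the untargeted allele, since your two positives may simply have both alleles targeted.

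The third possibility is a correct insert that expresses poorly, because a cDNA can lose the benefit of native introns and the 3′ UTR, or be spliced around. Check your donor map too, since a separate promoter driving blasticidin resistance just downstream may suppress the native one, even with a polyadenylation signal between them. This varies by locus, so if the cassette is floxed, test it by excising with Cre and reblotting. Do RT-PCR from the endogenous 5′ UTR into the tagged sequence, with a no-RT control, and sequence the product. Low or mis-spliced message points to donor design, while good message with little protein points to translation or stability.

I'd hold off picking until those are back. If the inserts are intact and the better blot shows FLAG, use what you have, confirming LC3 lipidation in clones with no functional untagged allele. If most are broken, screen another 24 to 48 by both junctions first. If they are correct but weak, more clones won't help. Remove any internal promoter and link the resistance gene to the cDNA through P2A, add an intron and check the polyadenylation signal, or just tag the native gene's N terminus if you don't need the cDNA.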